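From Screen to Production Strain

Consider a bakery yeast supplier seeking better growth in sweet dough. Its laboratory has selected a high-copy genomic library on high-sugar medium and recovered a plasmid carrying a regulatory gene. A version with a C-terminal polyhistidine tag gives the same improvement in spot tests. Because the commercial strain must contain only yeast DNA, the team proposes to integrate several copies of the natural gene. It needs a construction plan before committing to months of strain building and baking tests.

A production strain must carry the allele responsible for the benefit, so the plan begins by identifying that allele. When a genomic fragment ends within a gene, vector sequence can supply a new protein terminus. A tag can mimic this alteration and appear to confirm a copy-number effect. Additional natural copies may then deliver no benefit at all.

First, sequence the two insert boundaries and check for the native start and stop codons. Translate any continuation into the vector, noting residues removed and appended. Next, whatever the boundaries show, place the intact, untagged wild-type gene, with native promoter and 3′ UTR, in the screening vector. Compare it with both active plasmids and empty vector on the same high-sugar plates. No reliable frequency is known for such terminal effects, so this comparison should govern the decision.

Comparable improvement justifies integration. Failure calls for rebuilding the library variant and testing an unrelated tail, with matched regulatory sequences. Test any truncation alone as well, since an active, simply shortened allele would meet the requirement for yeast DNA only.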